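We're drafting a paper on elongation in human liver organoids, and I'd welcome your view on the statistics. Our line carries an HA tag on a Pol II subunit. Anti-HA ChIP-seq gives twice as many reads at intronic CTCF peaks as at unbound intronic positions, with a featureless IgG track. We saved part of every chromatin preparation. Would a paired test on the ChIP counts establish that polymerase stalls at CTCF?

Testing bound against unbound ChIP counts is common, but it assumes that both kinds of site contribute equal amounts of starting DNA. CTCF sites can contribute two to three times as much, enough to explain your whole effect. Unbound positions need not share that bias, sparse IgG can hide it, and correcting mappability won't cure it. Here is what I would do.

1. Above all, sequence your saved chromatin as input, following the ChIP library protocol at comparable depth.
2. Handle all libraries alike. Remove duplicates within replicates before merging, and assign each read to its midpoint.
3. Match every CTCF peak to an unbound position in its own transcript at the same distance from the corresponding splice site.
4. Total the reads per bin for test ChIP (Ct), test input (It), control ChIP (Cc) and control input (Ic), enlarging bins where input is thin. Graph these, followed by Ct/It and Cc/Ic. Calculate R = (Ct/It)/(Cc/Ic), which needs no library scaling.
5. Use Fisher's exact test on each bin's [[Ct, It], [Cc, Ic]]. Repeat for the center versus two flanks, each half its width.
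6. Permute the bound and unbound labels without separating a site's ChIP from its input. Continue until the proportion of bins with P < 0.01 is steady, and lower your cutoff if it is clearly over 1%.
7. Verify that normalized signal persists at transcription start sites, remembering that this does not prove specificity.

An R close to one means you have detected no enrichment beyond input on average. A larger R calls for inspecting the input for a trough, then repeating anti-HA ChIP in untagged organoids, where genuine enrichment should disappear. This matters because busy promoters and highly expressed genes can come down without the target. Finally, reserve the word "stalls" until nascent RNA shows a coincident sense-strand peak.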